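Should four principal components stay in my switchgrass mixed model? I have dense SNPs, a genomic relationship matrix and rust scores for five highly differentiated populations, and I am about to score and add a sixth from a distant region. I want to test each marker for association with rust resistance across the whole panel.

Best answer: Keep them. Fixed components can hurt when GBLUP is used to rank switchgrass plants within a distinct population that supplied no training phenotypes. For that job you would begin with just an intercept and, as labs disagree in their findings, verify the choice by leaving whole populations out.

You are testing marker associations, and all six populations will have phenotypes. Here ancestry can make an irrelevant marker appear linked to resistance. Recompute the components and relationship matrix on the enlarged panel, and run your structure-corrected scan with the usual multiple-testing control.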